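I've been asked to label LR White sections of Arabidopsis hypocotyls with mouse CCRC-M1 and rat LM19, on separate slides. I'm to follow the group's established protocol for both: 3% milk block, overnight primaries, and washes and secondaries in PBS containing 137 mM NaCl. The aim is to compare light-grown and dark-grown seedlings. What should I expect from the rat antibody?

One buffer serves two different binding reagents, which makes me pause. A background component in great excess can turn a feeble interaction into serious interference. In vesicle-budding assays, for instance, abundant acetate possibly competes with cargo for a pocket on a coat protein.

The version I know for cell walls involves the 500 mM NaCl of many CCRC protocols. It can leave LM and JIM labeling faint or variable, probably by weakening binding, so that pectin seems scarce. But that requires the high salt, and mine is 137 mM. Dropping to 100 mM for washes and secondary is a remedy for the half-molar recipe, and gives me no reason to alter a working PBS protocol.

I expect LM19 to label its accessible epitopes as usual. I'll use our PBS for both antibodies and compare the seedlings at matched exposure.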